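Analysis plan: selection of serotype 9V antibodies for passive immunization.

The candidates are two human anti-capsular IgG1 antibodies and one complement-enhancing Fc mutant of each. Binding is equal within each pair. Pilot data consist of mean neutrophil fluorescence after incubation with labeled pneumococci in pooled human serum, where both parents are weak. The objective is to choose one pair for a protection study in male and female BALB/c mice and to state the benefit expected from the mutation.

Uptake signals arise when bound antibody activates serum complement, which coats bacteria for neutrophils to ingest. Each curve therefore reflects the serum as well as the antibody. Human serum alone could overstate the benefit in mice, where an apparently inactive parent may be protective.

We will titrate all four antibodies twofold from 8 µg/mL with human neutrophils, in 2.5% BALB/c serum and in 2.5% IgG/IgM-depleted human serum. Each serum will have no-antibody and irrelevant IgG1 controls, plus every candidate in serum heated at 56°C for 30 minutes.

Within each serum, advantage will equal parent concentration divided by mutant concentration at equal uptake, or a lower bound if the parent never matches. We will retain raw fluorescence, because normalizing to the parent would conceal its change between sera.

Mouse curves will govern selection and the expected effect. This approach rests on one antibody family and does not establish protective doses. We will therefore test the parent at the mutant's dose and threefold higher, analyzing bacteremia and survival separately by sex.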